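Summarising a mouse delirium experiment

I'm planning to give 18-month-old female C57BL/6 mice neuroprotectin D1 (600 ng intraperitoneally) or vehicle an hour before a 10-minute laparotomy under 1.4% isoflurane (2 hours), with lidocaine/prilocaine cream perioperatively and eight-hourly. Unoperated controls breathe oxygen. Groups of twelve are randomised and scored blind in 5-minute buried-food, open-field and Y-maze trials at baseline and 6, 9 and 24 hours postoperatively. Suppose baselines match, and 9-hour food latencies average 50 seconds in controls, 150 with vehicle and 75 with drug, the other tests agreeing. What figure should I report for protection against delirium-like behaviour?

Your mouse is injected, spends two hours under isoflurane, and wakes with an abdominal wound, while the control stays awake and unhurt. Could the operated mouse simply be too groggy or sore to dig, with the drug restoring movement rather than attention?

Isoflurane is exhaled quickly and barely metabolised. With ordinary warming, even an old mouse is walking within minutes, so residual anaesthetic is a poor explanation for a deficit at nine hours. Soreness lasts longer, but the operation is brief, the wound has had local analgesia, and crossing a cage takes only seconds. For slowness alone to triple the latency, the mouse would have to search at roughly a third of its normal pace. That is unlikely, and it would be obvious in the open-field speed and Y-maze entries you are already collecting. Agreement in Y-maze arm preference, which depends much less on speed, also argues against it. Nine hours is a reasonable time to catch an acute postoperative disturbance, with the other sessions showing its course.

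Report 75% protection on buried-food latency at nine hours. Anaesthesia and surgery add 100 seconds with vehicle and 25 seconds with drug, so the fraction prevented is (150 − 75)/(150 − 50). The 50% fall in raw latency is also correct, but its denominator includes the time a healthy mouse needs anyway. Give the three means and a confidence interval, and present the other tests, including locomotion, separately as support for reduced delirium-like behaviour.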